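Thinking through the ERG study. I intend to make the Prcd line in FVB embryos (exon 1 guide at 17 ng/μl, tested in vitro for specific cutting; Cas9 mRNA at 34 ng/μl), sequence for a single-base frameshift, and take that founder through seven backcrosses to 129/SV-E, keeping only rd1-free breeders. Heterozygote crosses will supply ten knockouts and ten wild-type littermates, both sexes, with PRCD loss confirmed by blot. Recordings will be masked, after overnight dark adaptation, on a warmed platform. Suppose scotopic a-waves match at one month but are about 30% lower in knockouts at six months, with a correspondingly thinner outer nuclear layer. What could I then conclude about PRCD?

I could conclude that PRCD is needed for long-term photoreceptor maintenance in these mice, and that losing it causes a slow degeneration affecting rods. It is not required to develop a normal-sized rod response by one month.

The scotopic a-wave mainly reflects rod photocurrent, and about 97% of the nuclei in the mouse outer nuclear layer belong to rods. A 30% smaller response with corresponding thinning is therefore most simply explained by having fewer rods. Matching responses at one month place the functional decline after development, although subtle outer segment defects could already be present.

With a single founder, could an off-target Cas9 mutation be responsible? Any unlinked mutation has a one-in-two chance of being lost at each backcross, leaving roughly a 1% chance that it survives seven along a given line of descent. Even then, it would segregate independently of Prcd in the heterozygote crosses and turn up in knockouts and wild-type littermates alike. To mislead me, a mutation would have to lie in the small fraction of the genome still linked to Prcd and also happen to cause late photoreceptor loss. With a guide tested for specificity and short-lived Cas9 mRNA, that coincidence is too remote to change the interpretation.

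The known retinal hazard from FVB, rd1, has been bred out. The blot confirms that the frameshift removes the protein, while masking, dark adaptation and warming guard against biased or artificially low recordings. Ten animals per genotype should be adequate for a difference of this size with typical ERG variability, and the histology gives independent support.

I would report that PRCD loss leaves early rod responses intact but leads to photoreceptor loss, with about a 30% reduction in scotopic a-wave amplitude by six months. How PRCD keeps rods alive is the question for the next study.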